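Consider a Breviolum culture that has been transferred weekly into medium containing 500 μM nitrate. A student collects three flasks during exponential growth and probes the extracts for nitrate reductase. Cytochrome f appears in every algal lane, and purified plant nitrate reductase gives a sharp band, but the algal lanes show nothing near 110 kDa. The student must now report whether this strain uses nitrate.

A report that the strain does not use nitrate would confuse undetectable enzyme with absent enzyme. Symbiodiniaceae can grow steadily on nitrate with too little nitrate reductase to register on a blot. The protein accumulates strongly when nitrate returns after starvation, so that is the time to look.

Reserve some replete cells, and hold at least three growing cultures in nitrogen-free medium for four days. Sample each, then distribute it among 500 μM nitrate, 500 μM ammonium and nitrogen-free medium. Illuminate at about 150 μmol photons per square metre per second, collect after three and six hours, and extract without delay. Darkness weakens the response, as does ammonium in the nitrate treatment. Few strains have been examined, so check the schedule in a pilot.

Express the background-corrected 110 kDa signal relative to cytochrome f at 32 kDa. If a band appears after resupply, the original blanks probably reflected low abundance. Because antibodies also detect inactive protein, the question of nitrate use must finally be settled by activity or isotope measurements.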